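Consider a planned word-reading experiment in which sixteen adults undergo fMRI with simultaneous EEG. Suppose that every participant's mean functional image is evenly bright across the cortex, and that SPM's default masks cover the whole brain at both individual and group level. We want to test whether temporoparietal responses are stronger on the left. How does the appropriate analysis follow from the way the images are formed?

Assume, as a simplified model, that a participant's voxel intensity is Y(t) = a × S(t), where S is the undimmed signal with its fluctuations and a is a local factor constant over time.

SPM retains the voxel only if Y(t) exceeds 80% of the global mean at every time point. The group mask is the intersection of the individual masks. A sufficiently small a in one person therefore removes the voxel from testing, so it looks inactive. Such dark patches do occur in EEG-fMRI, and can make bilateral activity appear one-sided.

Let M be that person's normalised, smoothed mean image and G the average of these images across people. Multiplying each volume by C = G / M, where M is not near zero, makes its temporal mean G. This can lift an excluded voxel over the cutoff, although it scales noise equally and leaves shared darkening untouched.

Here, however, nobody has a dark patch and the masks include the whole brain. No cortex has been discarded, so C has nothing to restore. Fit the usual models to the unrescaled images, and compare left and right temporoparietal contrast estimates with a paired test.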